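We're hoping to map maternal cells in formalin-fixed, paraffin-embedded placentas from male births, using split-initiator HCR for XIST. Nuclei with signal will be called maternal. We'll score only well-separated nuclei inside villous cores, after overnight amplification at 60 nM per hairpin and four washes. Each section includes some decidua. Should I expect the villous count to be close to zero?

Maternal blood around the villi is what most people would query, but scoring isolated nuclei within the cores takes care of that.

Your readout, though, accepts any signal from a generously supplied reaction that runs all night. Leftover building blocks in a signal-growing system can leave marks where nothing was recognised.

In paraffin tissue, 60 nM hairpins can produce such marks, probably through adhesion or chain growth without an initiator. One over a fetal nucleus would make it maternal in your table. So the true count may be near zero while yours comes out higher, suggesting cell traffic that never occurred. I can't predict the size of the gap.

Adjust the hairpin concentration before interpreting anything. Begin at 6 nM each, a 500-fold dilution of 3 µM stocks, and retain the 12 to 16 hours so that real signal stays bright. This has worked in placenta and is reportedly less prone to background, though the evidence is slim and classification by spots has been shown only in lung. Try 6, 20 and 60 nM on serial sections, each with a no-probe control, and use the lowest that keeps the maternal decidual nuclei detectable.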